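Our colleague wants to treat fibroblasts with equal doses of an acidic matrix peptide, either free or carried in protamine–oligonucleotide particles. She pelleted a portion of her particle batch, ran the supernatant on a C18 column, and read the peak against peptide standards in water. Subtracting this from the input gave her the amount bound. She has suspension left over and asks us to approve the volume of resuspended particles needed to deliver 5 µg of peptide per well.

The volume should wait until the bound amount has been checked. An acidic peptide can be partly held up in the HPLC and released in the next injection, most readily when protamine is absent. Her standards had none, whereas her supernatant probably had some. She may thus have overestimated free peptide and underestimated the cargo. If a true loading of 25% were read as 17%, the particle wells would get about one and a half times the intended dose, which could pass for better delivery. More acetonitrile may not cure the loss, so she should repeat the assay with protamine in all vials.

1. Clear a fresh portion by spinning twice for two hours at about 21,000 g and 4 °C, moving the supernatant to a new tube in between. Spiking earlier could shift binding.
2. Make independent duplicate standards in water at a minimum of four levels.
3. Combine 190 µL of each standard and supernatant with 10 µL of 1.5 mg/mL protamine. Cloudy mixtures are unusable, in which case try acidifying first and revalidate.
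4. Bracket the samples with standards on C18, using 0.075% TFA, about 3.5–66.5% acetonitrile in 15 minutes, and detection at 215 nm. Make sure protamine is resolved from the peptide.
5. Run a protamine-only blank after both a spiked and an unspiked top standard. The spiked one should leave almost no peptide behind.
6. Check that area is unchanged up to the greatest total protamine expected, and that peptide added to supernatant is recovered. Raise the spike if carry-over remains or area keeps climbing. The 75 µg/mL added here rests on limited, qualitative evidence.
7. Fit the curve to concentrations before spiking, and calculate the bound fraction as 1 − free concentration / applied concentration.

Multiply that fraction by the applied peptide mass and divide by the resuspension volume. Assuming the pellet is fully recovered, 5 µg divided by this concentration is her volume per well.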